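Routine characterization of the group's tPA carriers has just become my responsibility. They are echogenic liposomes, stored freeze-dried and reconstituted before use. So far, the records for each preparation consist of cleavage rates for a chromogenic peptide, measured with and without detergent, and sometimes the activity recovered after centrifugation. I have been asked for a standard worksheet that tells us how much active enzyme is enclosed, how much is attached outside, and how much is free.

What I need is a reagent that distinguishes inside from outside. The peptide may not, because enclosed tPA can cleave it in these liposomes. Lysed minus intact could give zero despite real loading. The protein inhibitor PAI-1 makes the distinction, so the activity it leaves behind is the quantity I'm after.

1. I'll bring samples to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4, and run free tPA alongside.
2. I'll label four volume-matched tubes A (buffer), B (PAI-1), C (Triton X-100), and D (Triton and PAI-1).
3. At room temperature, I'll allow five minutes with 0.5% Triton, then five with active PAI-1 at two to four times the total molar tPA.
4. I'll make a 40-fold dilution and further serial dilutions in buffer containing 1 mg/mL BSA.
5. Each well gets 100 µL of sample and 100 µL of 2 mM peptide substrate. I'll keep blank-corrected initial slopes at 405 nm that scale with concentration.
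6. I'll report **100 × B/A** as percent enclosed, beside the background, 100 × D/C.

A stubborn signal in B is expected. To establish that it reflects shielding, I need it to plateau as PAI-1 increases, collapse in D, and be nearly absent with free tPA. Even then, I haven't proved a luminal location.

This approach rests on one formulation, and results elsewhere are mixed. I'll therefore adjust C for any Triton effect on free enzyme and compare it with A. A clearly larger value suggests restricted substrate access, in which case I'll put the adjusted C into 100 × [1 − (A − B)/C].

Finally, I'll spin at 14,000 × g for 20 minutes, wash in physiological buffer, and assay every fraction. The supernatant and washes contain free and loosely bound tPA, possibly half the total. Pellet activity that PAI-1 inhibits is surface-bound, so counting the whole pellet as enclosed would overstate loading.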